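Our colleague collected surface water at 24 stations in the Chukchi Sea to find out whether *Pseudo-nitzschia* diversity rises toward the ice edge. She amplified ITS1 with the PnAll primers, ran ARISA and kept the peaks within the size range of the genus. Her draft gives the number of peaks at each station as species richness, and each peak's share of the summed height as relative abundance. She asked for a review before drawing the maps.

Classify the peaks before mapping them. PnAll also amplifies *Fragilariopsis oceanica*, whose 190 bp product passes the size filter. This common cold-water diatom adds a false species and shrinks every true proportion, which could create an ice-edge trend.

Calibrate sizes against sequenced products, then label each peak as confirmed *Pseudo-nitzschia*, *F. oceanica* or unassigned. Count only confirmed species, and divide each one's height by the station's summed confirmed height. Report the other two classes separately. Unassigned peaks may belong to other polar genera, so add them only to an upper richness estimate.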